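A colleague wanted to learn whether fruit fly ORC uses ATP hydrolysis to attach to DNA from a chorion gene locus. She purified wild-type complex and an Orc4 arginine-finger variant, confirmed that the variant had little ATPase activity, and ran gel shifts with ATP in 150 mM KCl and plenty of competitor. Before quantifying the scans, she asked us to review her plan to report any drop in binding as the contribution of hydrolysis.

The missing sample is wild-type ORC with ATPγS, which suppresses hydrolysis without altering the protein. An ATPase assay cannot tell her whether the substitution also harms binding.

Budding yeast shows why this matters. Its Orc4-R267A complex footprints normally under gentle conditions, yet in stringent gel shifts it loses the approximately sevenfold stimulation by ATP. Unaltered yeast ORC keeps that stimulation with ATPγS. Reading the mutant alone therefore assigns hydrolysis a role it has not earned. Whether fly ORC behaves this way is something she must test.

She should repeat the gel at subsaturating protein, giving both complexes ATP, ATPγS or no nucleotide. The nucleotide-free mixtures need apyrase before ORC is added, and a Walker A variant provides a useful baseline. For each lane, she should divide the single-ORC signal by that signal plus free probe, then normalise to wild type with ATP.

If ATPγS supports wild-type binding while the variant gains nothing from ATP, she should report a binding defect of the variant and use wild type with ATPγS for her original question.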